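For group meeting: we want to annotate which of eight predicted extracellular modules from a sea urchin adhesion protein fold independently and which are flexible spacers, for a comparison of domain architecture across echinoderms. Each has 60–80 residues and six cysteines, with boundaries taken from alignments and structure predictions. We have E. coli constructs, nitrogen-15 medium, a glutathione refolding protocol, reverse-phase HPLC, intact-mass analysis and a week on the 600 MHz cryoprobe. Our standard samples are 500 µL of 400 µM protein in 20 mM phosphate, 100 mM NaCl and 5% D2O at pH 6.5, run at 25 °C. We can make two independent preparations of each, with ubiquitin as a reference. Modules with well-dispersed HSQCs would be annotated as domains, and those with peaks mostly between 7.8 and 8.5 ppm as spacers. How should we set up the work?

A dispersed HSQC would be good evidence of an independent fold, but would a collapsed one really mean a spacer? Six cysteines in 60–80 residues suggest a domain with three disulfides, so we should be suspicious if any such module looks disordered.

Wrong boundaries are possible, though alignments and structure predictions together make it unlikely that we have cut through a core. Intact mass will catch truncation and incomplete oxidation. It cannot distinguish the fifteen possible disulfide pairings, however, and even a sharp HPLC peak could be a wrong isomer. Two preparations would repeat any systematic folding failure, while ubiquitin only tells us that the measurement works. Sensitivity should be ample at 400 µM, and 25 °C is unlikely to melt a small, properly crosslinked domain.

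All of this assumes that the visible peaks represent the whole sample. What if they come from only its most mobile parts? Linewidths grow with particle size, so a folded module that clumps at 400 µM could lose its dispersed signals and retain only those from floppy segments. That would meet our definition of a spacer, and neither mass nor reverse-phase HPLC would be likely to warn us.

We should record the standard spectra first, counting peaks against the roughly 55 to 75 expected from each sequence. Any clustered sample should also go through size-exclusion chromatography in the NMR buffer. If it runs large or lacks many peaks, we will dilute it substantially, add a mild detergent such as CHAPS, and record again with many more scans.

Recovered dispersion would support an independent domain that tends to aggregate. Persistent aggregates will remain unassigned. Only monomeric modules with nearly complete, sharp, clustered spectra will be candidate spacers, and even those could have the wrong disulfides.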